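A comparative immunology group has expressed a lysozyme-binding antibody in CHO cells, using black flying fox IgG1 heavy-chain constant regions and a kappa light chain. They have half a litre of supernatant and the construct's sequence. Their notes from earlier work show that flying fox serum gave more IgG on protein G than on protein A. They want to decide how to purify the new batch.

Begin with what a serum purification measures. Suppose subclass i makes up a fraction fᵢ of the IgG, and a resin captures a fraction bᵢ of that subclass. Below column capacity, the overall fraction captured is approximately

B = f₁b₁ + f₂b₂ + … + fₙbₙ.

A serum result reports only this weighted average. A low B on protein A could mean that every subclass binds weakly, or that some bind well while abundant others pass through.

For recombinant IgG1, f₁ is one and all other terms vanish, leaving B = b₁. The serum average does not determine that term, so it cannot justify rejecting protein A. Indeed, recombinant black flying fox IgG1 purifies on both resins, although subclass mixture remains an untested explanation for the serum preference.

The procedure follows from needing to know b₁.

1. Seek binding information for the construct's own subclass. Here it supports starting with protein A, which also typically allows milder elution, at pH 3.0 rather than 2.7.
2. Where such information is missing, align the Fc with human IgG1 and inspect the protein A and G contact residues at the CH2–CH3 junction. A largely conserved footprint warrants a try, even with a few substitutions.
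3. Load clarified supernatant below capacity and wash with 25 mM Tris, 25 mM NaCl, pH 7.4. Elute in 100 mM sodium acetate, 150 mM NaCl, pH 3.0, neutralise promptly and exchange into PBS.
4. Estimate capture as one minus the ratio of total heavy chain in the flow-through to that in the load, and confirm recovery in the eluate. Light chain is unreliable because cells can secrete it alone. This check matters because equal yields on the two resins are not established.
5. Change to protein G if substantial intact antibody escapes.
6. Verify reduced bands near 50 and 25 kDa, a size-exclusion peak matching human IgG1, and lysozyme binding with a validated secondary.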